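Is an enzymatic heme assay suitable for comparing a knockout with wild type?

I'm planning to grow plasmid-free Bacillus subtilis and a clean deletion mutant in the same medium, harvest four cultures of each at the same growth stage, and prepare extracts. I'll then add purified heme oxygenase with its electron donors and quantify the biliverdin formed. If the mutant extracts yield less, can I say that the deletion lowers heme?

Yes, provided the ordinary assay controls pass.

Heme-consuming detectors can mislead you about a gene when they are expressed inside the growing cells. There the sensor can change the strains' heme contents enough to reverse their order, and even an accurate chemical measurement describes only sensor-carrying cells. That design needs a separate comparison in cells lacking the sensor.

Your oxygenase first meets the heme after lysis. Both strains will have grown without any sensor, so the enzyme cannot have influenced how much heme they accumulated. Its consumption of heme in the tube is simply the detection reaction, and empty-vector strains would add nothing.

Run a hemin standard curve and keep your samples within its linear range. Include a blank without added enzyme for each extract, confirm that the reaction reaches its endpoint, and spike known hemin into both kinds of extract to check for equal recovery. Make sure lysis is comparable, and normalize to biomass or total protein.

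If the mutant is reproducibly lower, report that the deletion reduces heme under your growth conditions.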